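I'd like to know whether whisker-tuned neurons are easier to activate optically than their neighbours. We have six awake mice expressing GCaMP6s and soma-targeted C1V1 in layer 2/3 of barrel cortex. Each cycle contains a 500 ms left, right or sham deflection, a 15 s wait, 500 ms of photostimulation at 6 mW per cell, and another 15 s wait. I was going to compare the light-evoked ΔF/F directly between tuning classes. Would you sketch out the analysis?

Your direct comparison is sound, and the 15 s wait is the reason. Had the light arrived during a deflection, sensory-evoked inhibition would have left untuned and ipsilateral-preferring targets roughly 0.1 ΔF/F below the sum of their separate responses, while well-driven targets would have added about linearly. That could pass for a difference in optical excitability. In your cycle, the inhibition has faded long before the light comes on, so no class needs a correction.

First, correct the movies for motion, extract the traces and subtract neuropil in the same way for all cells. Remove frames that carry a stimulation artefact.

Second, assign tuning from the deflection periods alone. Use the area under the ROC curve between left and right deflections for preference, and between real and sham deflections for responsiveness. Compare these with shuffled labels to define contralateral-preferring, ipsilateral-preferring and untuned cells.

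Third, measure each light response against the second immediately before light onset, using one fixed response window. Look at the average traces to confirm that the earlier calcium transient has decayed by then.

Fourth, average across cycles for each target. Keep accurately targeted cells that respond weakly, because discarding them would remove part of the variation you want to explain.

Fifth, fit a mixed model with light response as the outcome, tuning class as a fixed effect, and session nested within mouse as random effects. Include depth, distance from the field centre and opsin reporter brightness if you have it, since each can affect optical activation.

Finally, report the class differences with confidence intervals, and show each mouse separately. Contralateral-preferring cells will probably be a small minority, so give the counts as well.

Any difference that remains can be read as a difference in light-evoked calcium response. To claim a difference in intrinsic excitability, you would also want electrical recordings, because fluorescence per spike varies between cells.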